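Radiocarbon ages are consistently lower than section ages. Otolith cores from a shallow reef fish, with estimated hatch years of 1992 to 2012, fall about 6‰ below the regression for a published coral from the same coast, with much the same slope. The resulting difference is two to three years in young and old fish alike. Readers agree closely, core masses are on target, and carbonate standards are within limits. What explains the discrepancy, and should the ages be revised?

Most likely the coral reads higher than local fish, so don't revise the ages yet. Matching cores to a high reference makes hatch years too late and ages too low. At a decline of 2 to 3‰ a year, 6‰ explains the whole difference, whereas counting errors usually grow with age.

- The coral may reflect only its own site, or the nursery water may be lower in radiocarbon through upwelling or groundwater. Location won't reliably predict the offset, so measure it. Run about five local known-age juveniles or archived adult otolith edges formed across your hatch years. If they are equally low, adjust the reference or build a local series.
- The reporting conventions may differ. A coral without decay correction would sit 5 to 8‰ above corrected cores in these years. Recalculate both from fraction modern first, since that costs nothing.
- Readers may all be counting the same early checks. If the known-age samples match the coral, locate the first annulus with daily increments, and revise only if that reveals false zones.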